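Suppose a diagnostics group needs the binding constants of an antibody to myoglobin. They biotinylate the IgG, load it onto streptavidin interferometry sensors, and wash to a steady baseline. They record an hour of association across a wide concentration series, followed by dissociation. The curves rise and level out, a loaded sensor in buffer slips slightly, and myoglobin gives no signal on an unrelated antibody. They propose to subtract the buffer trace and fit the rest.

Before accepting a reference, ask what holds the antibody in place. If the answer is protein A or an Fc receptor, an hour in concentrated antigen deserves suspicion. With some antibodies, binding antigen hastens escape from those capture proteins. The buffer sensor then understates the loss, and a level curve may conceal continuing binding.

Here the anchor is biotin bound to streptavidin. It is effectively permanent over this run and does not depend on a protein gripping the Fc region. That route of loss is absent, so the group should proceed as proposed.

They subtract the buffer trace and fit all concentrations together with a one-to-one model. During association, the response follows R(t) = Req[1 − exp(−(kon·C + koff)t)], where C is the myoglobin concentration and Req is its equilibrium response. During dissociation, it decays exponentially at the rate koff. The ratio koff/kon gives KD. After the routine look at residuals, and at agreement with the KD from the plateau heights, they can report their constants.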